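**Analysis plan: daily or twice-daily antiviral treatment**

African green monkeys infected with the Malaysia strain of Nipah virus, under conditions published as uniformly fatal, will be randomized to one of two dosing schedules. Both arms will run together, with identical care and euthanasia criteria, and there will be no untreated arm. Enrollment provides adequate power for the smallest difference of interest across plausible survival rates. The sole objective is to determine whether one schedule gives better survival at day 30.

**Basis of comparison.** Some untreated monkeys of this species survive this supposedly fatal challenge, and a report of uniform lethality can depend on one comparable animal. Trials that claim benefit over no treatment therefore need control groups sized for survivors, unless many recent untreated animals in the same setup have consistently died. This trial asks only which schedule is better. Its randomized, concurrent arms supply that comparison, and no calculation assumes that untreated survival is zero.

**Primary analysis.** Every animal will be analyzed in its assigned arm. We will report the proportion alive at day 30 in each arm and the difference with its 95% confidence interval, and compare the arms by a two-sided Fisher's exact test. Animals euthanized under the welfare criteria will count as deaths.

**Interpretation.** Conclusions will concern the advantage of one schedule over the other, and survivor counts will not be described as numbers of animals saved. The trial will proceed with its two treatment arms as designed.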